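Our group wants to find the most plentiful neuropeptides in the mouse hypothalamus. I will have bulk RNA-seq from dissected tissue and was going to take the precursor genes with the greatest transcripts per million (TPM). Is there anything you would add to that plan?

Plot each leader's coverage first. In some ant venom genes, surplus reads in a long 3′ untranslated region (UTR) produce high TPM with little detectable peptide. Similar read imbalances occur in mice, though their frequency is unknown. Divide mean UTR depth by mean coding depth, and compare with well-expressed transcripts of similar dimensions in your library. If one gene stands apart and is correctly mapped, also rank everything by coding depth. That might not predict better, so quantify the disputed peptides by mass spectrometry before calling them plentiful.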